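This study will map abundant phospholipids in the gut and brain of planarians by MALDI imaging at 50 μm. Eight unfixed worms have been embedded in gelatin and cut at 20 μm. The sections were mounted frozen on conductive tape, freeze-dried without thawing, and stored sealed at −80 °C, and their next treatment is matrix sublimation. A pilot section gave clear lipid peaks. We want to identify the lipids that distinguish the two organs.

Fragile sections tend to crack when a rinse evaporates from them, probably because liquid surfaces retreating through small pores exert capillary stress. That is when supercritical CO₂ drying from isopropanol is worthwhile. These sections lost their ice by sublimation and will receive no rinse, so there is no liquid to remove. We will proceed with ordinary dry handling. Adding isopropanol and liquid CO₂ could extract the lipids we want to measure.

1. We will bring each container to room temperature before opening it, so that moisture does not condense on the tissue. Slides will wait briefly in a desiccator until coating.
2. We will photograph every section for registration and mark any folds or knife damage for exclusion.
3. We will sublime 2,5-dihydroxybenzoic acid onto the slides under identical conditions, weighing them before and after to confirm a consistent coating.
4. We will calibrate the instrument and set laser energy on a spare section. Worms will then be imaged in random order, in positive ion mode over m/z 400–1000, with a margin of bare gelatin included.
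5. We will align the spectra, pick peaks, and discard those dominated by matrix, tape or gelatin. Images will be viewed both raw and normalized to total ion current, to check that normalization has not created a contrast.
6. We will outline gut and brain from the photographs and nuclear-stained neighboring sections, without consulting the ion images.
7. For each peak, we will calculate one mean intensity per organ per worm. Paired comparisons of log intensities will treat the animal as the replicate, with the false discovery rate controlled across peaks.
8. We will confirm leading assignments by tandem mass spectrometry and report gut-to-brain ratios with confidence intervals. These will be described as relative signals, since ionization efficiency can differ between organs.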